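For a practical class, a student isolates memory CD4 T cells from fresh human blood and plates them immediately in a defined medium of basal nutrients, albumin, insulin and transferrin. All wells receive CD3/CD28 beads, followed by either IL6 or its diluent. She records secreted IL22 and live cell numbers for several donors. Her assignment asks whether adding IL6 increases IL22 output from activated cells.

Subtract each donor's diluent value from the matching IL6 value, as usual.

**1. When could this calculation mislead?**

It could mislead in cultures supported by IL7, which may magnify IL6's effect while producing little IL22 alone. Those cultures call for a washout, parallel arms with and without IL7, and viable counts.

**2. Does that apply here?**

It does not. Her cells went straight from blood into medium containing no IL7.

**3. What would a consistent increase mean?**

Given similar live cell numbers, it would mean that adding IL6 raises IL22 secretion from bead-activated cells.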